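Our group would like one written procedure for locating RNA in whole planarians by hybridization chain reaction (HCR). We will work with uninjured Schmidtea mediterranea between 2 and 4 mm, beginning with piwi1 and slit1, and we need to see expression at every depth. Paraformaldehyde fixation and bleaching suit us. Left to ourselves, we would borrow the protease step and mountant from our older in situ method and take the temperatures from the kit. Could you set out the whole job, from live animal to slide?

Those borrowed steps are where you would lose the most. For your two transcripts in small, bleached S. mediterranea, protease gives poorer labeling than the depigmentation solution DEEP-Clear S1, the standard 37°C wash leaves only about a third of the attainable signal, and Scale S4 mountant leaves none. Write the procedure as follows.

1. Kill the worms with N-acetylcysteine, fix with paraformaldehyde, reduce with dithiothreitol and transfer to methanol for storage.
2. When you are ready to stain, rehydrate them and bleach with formamide and peroxide.
3. Treat with S1 at 37°C for 30 minutes. This makes staining substantially more intense and more level through the body. Leave out proteinase K, whose help with deep labeling is redundant after S1.
4. Wash with SSCT, which is 5× saline-sodium citrate containing 0.1% Triton X-100.
5. Prehybridize for 30 minutes and hybridize in 10 nM probes for two hours, keeping both at 37°C. You won't see an improvement from extending this overnight.
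6. Wash in HCR wash buffer at approximately 23°C, four times for 30 minutes. Underline this temperature so that nobody reverts to the kit's.
7. Rinse with SSCT and equilibrate in amplification buffer. Add 60 nM of each fluorescent hairpin, snap-cooled as the supplier directs, and incubate overnight at room temperature.
8. Wash with SSCT for longer than an hour. Follow with ten minutes in 4% paraformaldehyde, ten minutes in 0.125 M glycine and a final wash.
9. Mount using Fluoromount-G or 80% glycerol. ProLong Glass is a touch dimmer but hardens, which suits long sessions. Screen any alternative on one strongly stained worm.

The complete recipe detects other transcripts too, even scarce ones, though how much each change contributes for them would need a side-by-side comparison. For piwi1 and slit1, adopt it as written.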